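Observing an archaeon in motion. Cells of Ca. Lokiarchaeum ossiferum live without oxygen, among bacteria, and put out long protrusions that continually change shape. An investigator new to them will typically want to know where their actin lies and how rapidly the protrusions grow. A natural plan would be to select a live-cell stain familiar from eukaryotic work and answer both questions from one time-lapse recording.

Each question requires its own preparation. To locate actin, incubate cells anoxically on uncoated glass with original FastAct, diluted 1:1,000, for three hours or more, and illuminate at 640 nm. This probe labels bodies and moving protrusions in L. ossiferum, while its relatives SiR-actin and FastAct_X yield almost nothing. Bacteria and probe-free controls must remain dark.

Protrusion growth measured in this species under those conditions is roughly halved, although the probe itself is not proven responsible. Measure native rates in unstained cells, using phase contrast or differential interference contrast.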